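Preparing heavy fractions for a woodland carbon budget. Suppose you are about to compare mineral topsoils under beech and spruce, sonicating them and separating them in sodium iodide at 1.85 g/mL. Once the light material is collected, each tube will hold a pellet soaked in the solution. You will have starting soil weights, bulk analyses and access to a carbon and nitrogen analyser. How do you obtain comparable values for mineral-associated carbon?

If the pellet is full of salt, leave it there. Three rinses strip roughly a tenth of total soil organic carbon, with a range from almost zero to a fifth. Different soils lose different amounts, so equal rinsing does not make them comparable. Assay the iodide for carbon and nitrogen, and clear the salt with the analyser's operator. Then draw off the liquid and dry, weigh and homogenise the pellet.

If its carbon concentration looks low, remember that salt dilutes it. Multiply that concentration by the pellet's mass, salt included, and divide by starting dry soil mass. The dilution then cancels.

If the summed pools fall slightly below bulk carbon, that is expected even without rinsing. Report the recovery.

If nitrogen falls well short, changing the rinses will not help. Nitrogen-free iodide recovers only about half to four-fifths either way, for unknown reasons, so always check nitrogen separately.

If another analysis needs desalted material, wash a separate portion. Base the beech and spruce carbon comparison on the unwashed pellets.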